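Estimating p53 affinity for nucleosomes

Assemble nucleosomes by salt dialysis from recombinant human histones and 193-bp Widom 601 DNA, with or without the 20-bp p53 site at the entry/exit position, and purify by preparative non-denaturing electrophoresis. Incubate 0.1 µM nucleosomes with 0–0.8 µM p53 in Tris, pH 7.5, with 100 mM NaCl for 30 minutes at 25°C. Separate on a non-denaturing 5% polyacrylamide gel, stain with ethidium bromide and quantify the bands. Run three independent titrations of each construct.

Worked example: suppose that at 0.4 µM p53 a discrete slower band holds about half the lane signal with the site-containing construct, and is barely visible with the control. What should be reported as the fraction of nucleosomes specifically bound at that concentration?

Ethidium reports DNA, so the first question is whether the shifted band could be p53 bound to histone-free DNA. Half the lane corresponds nominally to 50 nM of the 100 nM input. Even if free DNA stained twice as brightly as nucleosomes, about a third of all templates would have to be histone-free to supply that signal. Electrophoretic purification should leave only a few percent, and any large contamination would be obvious in the lane without p53. Disassembly is also unlikely to supply it, since 601 nucleosomes at 100 nM, in 100 mM NaCl at 25°C, are stable for much longer than 30 minutes. Binding at the entry/exit position requires only transient opening of the DNA end, which occurs within seconds or less and leaves the octamer in place.

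Such opening could make the complex stain more brightly. As a rough estimate, 48 bp of linker plus 145 wrapped base pairs staining at half efficiency gives 120 units. Releasing another 20 bp raises this to 130, which would turn a 50% signal into about 48% of particles. Protection of the site by p53 would act in the opposite direction, so the correction is minor.

The supply of p53 is also sufficient. If expressed as monomer, 0.4 µM provides 100 nM tetramer, of which about 50 nM is needed for the shift. That depletion matters for affinity, because total p53 cannot be treated as free p53, but it does not alter the measured bound fraction.

The result should be reported as approximately 50% of nucleosomes specifically bound at 0.4 µM p53, calculated as shifted signal over total lane signal, with the faint control value stated and subtracted. This is occupancy measured by gel shift, and any dissociation constant should come from a depletion-aware fit to the whole titration.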